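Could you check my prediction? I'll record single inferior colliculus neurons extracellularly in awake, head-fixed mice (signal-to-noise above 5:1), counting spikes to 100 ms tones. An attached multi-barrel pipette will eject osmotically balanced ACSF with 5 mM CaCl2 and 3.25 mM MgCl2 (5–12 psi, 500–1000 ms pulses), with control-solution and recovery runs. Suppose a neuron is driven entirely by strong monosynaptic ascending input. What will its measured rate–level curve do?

From your neuron's position, each pulse brings a local rise in calcium and magnesium to at most about 2.5 times normal, diluted as it spreads. The ions screen membrane surface charge and raise spike threshold, probably by a few millivolts. Extra calcium favours transmitter release while extra magnesium opposes it, so ascending transmission should be broadly preserved. The threshold rise could cost spikes where the input only just reaches threshold, but it would need to rival the synaptic drive to reshape the curve. That is unlikely with the strong input you specify, although it readily interrupts weaker polysynaptic chains.

The same ions could alter spike height or width, and the pressure pulse could nudge the cell, making spikes go uncounted. Starting above 5:1, however, spikes would generally need to shrink by a third or more to slip below a sensibly placed detection threshold. The likely waveform change is much smaller. Your control solution tests the mechanical effect, and overlaying waveforms will confirm that you still hold the unit.

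I would expect the rate–level curve to remain close to control, with essentially the same shape, dynamic range and maximum rate. You may see a slight loss of spikes near threshold or late in the tone, which should reverse on recovery and would not by itself indicate local input. Collect the curve while the solution is being maintained around the cell, and use neurons that do change under the same ejection settings as evidence that delivery works.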